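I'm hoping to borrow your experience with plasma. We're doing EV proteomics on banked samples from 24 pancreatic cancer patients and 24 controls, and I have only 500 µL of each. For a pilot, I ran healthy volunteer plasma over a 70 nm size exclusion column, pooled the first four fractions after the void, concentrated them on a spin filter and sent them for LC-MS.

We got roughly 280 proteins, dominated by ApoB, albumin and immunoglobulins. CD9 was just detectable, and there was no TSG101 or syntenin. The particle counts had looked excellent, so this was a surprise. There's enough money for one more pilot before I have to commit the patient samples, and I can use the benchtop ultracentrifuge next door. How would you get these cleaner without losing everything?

I'd keep the column and add an ultracentrifuge wash. Your particles were probably mostly lipoproteins, which overlap EVs in size but largely resist pelleting.

1. Use 500 µL aliquots processed and frozen like the banked plasma, cleared at 2,500 g for 15 minutes.
2. Pool only the first two or three EV fractions, since later ones carry more albumin and IgG.
3. Skip the spin filter. Dilute in PBS and spin at 100,000 g for 70 to 90 minutes at 4°C.
4. Mark where the invisible pellet will sit, lyse in that tube, and request low-input SP3 digestion with DIA.

Pilot this in triplicate against the column alone, judging by CD9, syntenin and TSG101 relative to ApoB. If affordable, include Mag-Net magnetic bead enrichment as your fallback, since it needs only about 100 µL. Density gradients are cleaner but risk losing too much.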